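An important ingredient can seem useless when the system already has a supply. Bacteria tested for their use of iron carriers are often grown with a protein digest, which itself delivers iron through an unidentified compound. Cultures given no carrier then grow well, hiding the benefit of the one being tested.

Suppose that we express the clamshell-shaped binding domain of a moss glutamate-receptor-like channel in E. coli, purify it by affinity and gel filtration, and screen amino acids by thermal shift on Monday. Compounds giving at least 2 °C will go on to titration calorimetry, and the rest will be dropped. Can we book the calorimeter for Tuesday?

The schedule trusts a blank whose material was made among the very compounds under test. Whatever persists from that contact raises the baseline and narrows the measured difference.

| Iron assay | Binding screen |
|---|---|
| Protein digest | Host cytoplasm |
| Carrier-free culture | Domain melted alone |
| Good growth unaided | Possibly raised melting temperature |
| Useful carrier missed | True ligand dropped |

Tuesday's shortlist could therefore omit the best ligand. A defined medium solves the iron problem but wouldn't solve this one, since E. coli makes its own amino acids.

Bacterial solute binding proteins, which share this fold, can look unresponsive to their true ligand at millimolar concentration and then shift by about 10 °C once exhaustively dialysed. They probably retain host ligand, and the equilibrium prediction that excess ligand will still show up is no safeguard.

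Whether the moss domain does this needs checking, so move the booking to the following week. After Monday's screen, dialyse against four successive buffer changes with vigorous stirring. Repeat the same panel at 1–2 mM with 20–40 µM protein. A lower baseline and new shifts would support carryover. Choose the calorimetry compounds from this second screen.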